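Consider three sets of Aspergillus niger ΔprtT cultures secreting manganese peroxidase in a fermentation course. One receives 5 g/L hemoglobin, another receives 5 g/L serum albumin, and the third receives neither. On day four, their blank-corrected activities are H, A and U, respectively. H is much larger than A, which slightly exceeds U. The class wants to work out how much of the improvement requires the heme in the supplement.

The usual subtraction, H − A, assumes that all proteins help equally, but albumin helps unusually little. Since H = U + globin effect + heme effect, and A = U + albumin effect, their difference includes globin's advantage over albumin.

Instead, measure activity S with soy protein or skim milk at about 5–7.5 g/L, matching hemoglobin's protein dose and sampling day. Then (S − U)/(H − U) is the fraction achievable without added heme. It can reach one even in ΔprtT cultures, while hemin may contribute nothing. Laboratories disagree, so check your strain, including freshly prepared hemin.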